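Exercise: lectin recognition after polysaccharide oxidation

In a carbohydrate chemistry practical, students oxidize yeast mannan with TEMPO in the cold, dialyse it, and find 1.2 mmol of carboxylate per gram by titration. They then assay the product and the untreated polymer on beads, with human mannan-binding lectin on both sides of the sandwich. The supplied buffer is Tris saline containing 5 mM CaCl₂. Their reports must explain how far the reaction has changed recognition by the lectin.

A bead gives a signal when one lectin holds the polymer and another binds to it, and both steps require calcium. Oxidation changes sugar residues, but it also creates a charged chain whose binding can depend on the buffer. Consequently, 5 mM calcium can make the product seem disproportionately weak. Depletion is not the explanation, since 100 ng/mL supplies only 0.12 µM carboxylate. Local association, screening or a change of shape may be involved.

To separate the contributions, titrate both polymers at 5, 30 and 100 mM CaCl₂, maintaining each level from capture through washing and detection. Dilute twofold from 100 ng/mL to well below 3 ng/mL, with blanks and an excess-EDTA control. For each buffer, find R by dividing the oxidized concentration by the native concentration that gives the same unsaturated, blank-corrected response.

From 30 mM upward, the product can regain some signal while native mannan stays unchanged. Report every R, and judge the persistent loss where R first plateaus, adding levels as needed. Recovery is incomplete, and no standard correction replaces the measurement.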